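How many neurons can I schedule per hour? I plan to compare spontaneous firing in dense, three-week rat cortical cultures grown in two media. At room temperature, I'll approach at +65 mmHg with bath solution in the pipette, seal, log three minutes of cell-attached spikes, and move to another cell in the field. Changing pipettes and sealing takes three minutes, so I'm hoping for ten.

Best answer: Your arithmetic puts every observation directly after physical contact. Cells answer quickly to the tools used to study them, and that answer can pass for normal activity. In cotton seedlings, the bacteria that deliver a reporter gene also activate wound genes, so the reporter may partly describe its own delivery.

Your equivalent is the pipette. Outflow and indentation trigger a calcium wave that reaches hundreds of micrometres and leaves responding neighbours more excitable for minutes. Bath solution in the tip doesn't prevent it. You risk overstating spontaneous rates, or reading a difference in touch sensitivity as a difference in resting activity.

Use minimal pressure and wait ten minutes after sealing, five at the very least, equally for both media. For the sealed cell itself this is a precaution, since the excitability evidence concerns neighbours, so bin pilot spike rates by minute to check that they settle. Restart the timer after every approach, including failures. At sixteen minutes each, schedule three or four neurons per hour.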